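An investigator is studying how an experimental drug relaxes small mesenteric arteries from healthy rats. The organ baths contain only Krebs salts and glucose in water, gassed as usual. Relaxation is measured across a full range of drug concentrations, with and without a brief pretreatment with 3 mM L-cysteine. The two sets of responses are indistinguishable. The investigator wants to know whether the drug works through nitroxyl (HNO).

Question 1: Do the matching responses rule out HNO?

No, they are inconclusive. The bath lacks a metal chelator, and under that condition cysteine can leave even a known HNO donor practically uninhibited. A high concentration and a short incubation do not prevent this.

Question 2: How should the experiment be repeated?

Keep EDTA, conventionally 26 µM, in the buffer from start to finish. Test the drug and Angeli's salt side by side, with and without 3 mM cysteine applied five minutes earlier. Inhibition of Angeli's salt confirms that the conditions are adequate. Every group needs this control, because cysteine can work in diabetic arteries while failing in healthy ones in identical buffer.

Question 3: How should the new curves be read?

Count either a rightward shift or a reduced maximum as inhibition, and estimate each with a confidence interval. Inhibition of both agents favors HNO but falls short of proof, since cysteine also reacts with other substances. Inhibition of Angeli's salt alone weighs against extracellular HNO. Inhibition of neither means that the test is still not working.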